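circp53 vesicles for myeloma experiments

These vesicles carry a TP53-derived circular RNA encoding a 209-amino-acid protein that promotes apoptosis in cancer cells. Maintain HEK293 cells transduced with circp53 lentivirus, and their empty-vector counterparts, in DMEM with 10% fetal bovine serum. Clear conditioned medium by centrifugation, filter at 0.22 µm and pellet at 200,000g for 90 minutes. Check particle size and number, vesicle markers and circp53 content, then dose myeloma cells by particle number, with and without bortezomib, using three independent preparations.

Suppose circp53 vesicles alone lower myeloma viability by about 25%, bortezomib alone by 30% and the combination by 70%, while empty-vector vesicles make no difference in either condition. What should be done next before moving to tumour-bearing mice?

Run a vesicle-by-bortezomib dose matrix in several myeloma lines, confirming apoptosis and production of the encoded protein, and include normal blood cells to gauge selectivity. Then proceed to a small mouse tolerability and biodistribution pilot.

The result justifies this work. Independent effects would leave about 53% viability (0.75 × 0.70), so the observed 30% suggests synergy, which the matrix will test across doses. Bovine serum vesicles and proteins will co-pellet, but they could explain the killing only if they differed substantially between preparations. Both come from the same medium and process, and the particle-matched control is inactive with or without bortezomib. The effect can reasonably be attributed to circp53 expression in the producer cells.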